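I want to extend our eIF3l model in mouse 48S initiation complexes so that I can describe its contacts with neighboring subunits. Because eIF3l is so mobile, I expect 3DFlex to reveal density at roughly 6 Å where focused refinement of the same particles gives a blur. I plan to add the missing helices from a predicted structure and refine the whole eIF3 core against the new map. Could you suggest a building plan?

Before adding residues, compare unmasked and tightly masked FSCs to Nyquist for both refinements. Some 3DFlex maps improve mobile subunits yet carry spurious high-resolution correlation that the masked curve conceals, and yours could be one.

If the unmasked curves are clean, use the better density. If only 3DFlex plateaus or rises, say from 4 Å, I would split the job, without promising you a more accurate model. Filter that map to 7 Å and fit the predicted helices there. Build the remainder and refine everything against the focused map, then describe the new contacts at the level of helices.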